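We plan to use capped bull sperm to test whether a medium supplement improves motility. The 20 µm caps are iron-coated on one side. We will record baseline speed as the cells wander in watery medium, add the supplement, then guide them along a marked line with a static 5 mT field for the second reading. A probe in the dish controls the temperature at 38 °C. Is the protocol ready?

Warming by the coils is the obvious concern, but your temperature is regulated in the dish itself.

I am more troubled that your way of taking the second reading adds a mechanical restraint. An active, flexible structure doesn't simply repeat one motion regardless of its mounting. The forces on it help to shape its stroke, so a device meant only to point it can also change its output. Your field restrains the cap, and with it the head, in just those recordings that contain the supplement. A useless supplement could therefore look like a strong stimulant, and a mildly harmful one could look helpful.

The direction and size are known for this system, though from limited evidence. A static 5–10 mT field can by itself raise speed about 1.6–1.7 times, leaving beat frequency unchanged. The probable reason is that restricting the head's side-to-side swing alters the flagellar waveform.

Take both readings at 5 mT, with one cap design, and include a sample given vehicle alone. Record about three seconds at 500 frames per second, smooth positions over 0.1 seconds, and report beat frequency and distance per beat separately. Before adding anything, switch the field on and off while following one swimmer, whose speed should rise and fall with it. Credit the supplement only with a gain over the vehicle sample in the same field.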